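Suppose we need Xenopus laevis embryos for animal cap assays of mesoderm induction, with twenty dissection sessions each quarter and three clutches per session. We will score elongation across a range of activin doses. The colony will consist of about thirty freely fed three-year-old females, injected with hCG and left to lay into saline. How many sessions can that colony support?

Eggs per cycle equal females × ovulations per female × eggs per ovulation. The customary single ovulation gives thirty clutches, or ten sessions. However, a rested female induced again after a week lays about as many eggs as before, possibly because her ovary holds oocytes at every stage. The middle term can therefore be two, giving sixty clutches, or twenty sessions, in a cycle just one week longer.

With ethical approval, inject 500 U hCG on days zero and seven, then rest each female for three months. She undergoes an extra procedure and a higher corticosterone peak, which subsides by the next cycle.

Embryos equal eggs inseminated × proportion cleaving. That proportion averages about a third lower in second clutches, though chance, day or sperm could be responsible. Fertilise them alongside rested females' clutches with shared sperm over several sessions. If they lag, try inseminating 1 ÷ (2/3) = 1.5 times as many eggs, an unproven but reasonable margin. Effects beyond cleavage are unknown, so compare control caps too. Plan the twenty sessions on two inductions per female.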